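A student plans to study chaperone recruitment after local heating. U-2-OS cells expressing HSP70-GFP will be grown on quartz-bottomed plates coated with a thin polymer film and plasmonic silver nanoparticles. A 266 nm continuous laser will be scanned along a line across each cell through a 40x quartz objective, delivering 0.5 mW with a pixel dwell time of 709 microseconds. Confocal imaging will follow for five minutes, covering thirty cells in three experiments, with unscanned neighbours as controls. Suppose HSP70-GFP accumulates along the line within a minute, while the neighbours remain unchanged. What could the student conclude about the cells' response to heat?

Let's follow where the light goes. We want the silver to absorb it and warm the cell, but 266 nm is also strongly absorbed by nucleic acids, tryptophan and tyrosine. The quartz transmits it, and we can't assume a thin particle coating is opaque. So could the beam damage proteins directly?

We multiply 0.5 mW by 709 microseconds and get about 0.35 microjoules per pixel. Over a spot roughly a micrometre across, that is around 45 joules per square centimetre. Cells suffer UVC damage at a few millijoules per square centimetre, and substantial protein photochemistry occurs at roughly tenths of a joule to a few joules. Even if the coating blocked 90% of the light, we would be in that range. Oxidised, crosslinked and unfolded proteins would form along the line, and these are just the substrates HSP70 binds.

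The silver does absorb at 266 nm, so we may get heating too, although its plasmon resonance lies in the visible. But both mechanisms predict rapid recruitment confined to the scanned line. Our unscanned neighbours received neither heat nor UV, so they can't separate the two.

The student could therefore conclude that HSP70-GFP is recruited to laser-induced damage, but could not attribute that to heat. We should expect a line even without nanoparticles, and can check by giving identical scans to cells on polymer-coated quartz lacking silver. To study heat, we would switch to a visible wavelength that the coating absorbs and cells barely do, such as 561 nm if the measured spectrum supports it. We would then show that recruitment requires the particles and estimate the temperature rise with a calibrated thermosensitive probe.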